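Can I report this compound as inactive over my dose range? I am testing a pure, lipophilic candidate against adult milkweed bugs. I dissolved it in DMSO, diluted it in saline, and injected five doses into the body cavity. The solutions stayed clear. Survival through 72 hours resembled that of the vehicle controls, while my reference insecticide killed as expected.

Reading survival as inactivity is standard, but it can mislead when a lipophilic compound is placed on cuticle or leaves in solvent alone. Even a fully dissolved dose may barely enter the insect, so those assays call for 0.01% Tween-80 in all doses and controls. You injected yours, which bypasses the cuticle, so there is no reason to repeat it with surfactant. Go ahead and report no detectable lethality by injection up to your highest dose, giving the vehicle, the observation period and the control results.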